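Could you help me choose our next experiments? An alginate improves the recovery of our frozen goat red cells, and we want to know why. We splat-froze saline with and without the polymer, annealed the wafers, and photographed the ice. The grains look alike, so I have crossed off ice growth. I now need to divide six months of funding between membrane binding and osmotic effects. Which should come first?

Your photographs came from ice coarsening in cell-free saline, whereas your recovery data came from cell suspensions. A polymer that is inactive alone can inhibit recrystallization when cells are present, so restore ice growth to your list until you have checked.

Prepare saline, saline with alginate, washed cells in saline, and washed cells with alginate. Use the protective dose and matched cell densities, including the one you freeze. Splat at least three independent preparations, anneal at −8 °C for 20 minutes, and average the ten largest grains per field to obtain G.

Compare G(alginate + cells)/G(cells) with G(alginate)/G(saline). The cells-only group accounts for cells physically obstructing ice. If the first ratio is clearly below both one and the second, confirm it in a sucrose sandwich assay and fund work on whether inhibition contributes to recovery. If both are near one at your working density, your two alternatives deserve priority.

Evidence for this effect is narrow, and alginate may not show it, but a few days of checking could redirect six months of work.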